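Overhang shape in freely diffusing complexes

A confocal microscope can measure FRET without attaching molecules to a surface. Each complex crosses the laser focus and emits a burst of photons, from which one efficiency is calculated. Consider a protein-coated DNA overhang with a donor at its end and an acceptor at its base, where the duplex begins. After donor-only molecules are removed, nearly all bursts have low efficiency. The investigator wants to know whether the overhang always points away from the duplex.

These bursts cannot settle the question, because the tip could return to a site away from the acceptor. Keep the donor fixed and compare acceptors at the junction and roughly four and eight base pairs inside, each with its own bare and bound references. Four or five base pairs move a dye about 1.5 nm and nearly to the opposite helical face. Since transfer falls steeply with distance, this can expose a high-FRET population that was previously inconspicuous. The best position must be found by testing. One placement alone excludes only detectable close approach between those two sites.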